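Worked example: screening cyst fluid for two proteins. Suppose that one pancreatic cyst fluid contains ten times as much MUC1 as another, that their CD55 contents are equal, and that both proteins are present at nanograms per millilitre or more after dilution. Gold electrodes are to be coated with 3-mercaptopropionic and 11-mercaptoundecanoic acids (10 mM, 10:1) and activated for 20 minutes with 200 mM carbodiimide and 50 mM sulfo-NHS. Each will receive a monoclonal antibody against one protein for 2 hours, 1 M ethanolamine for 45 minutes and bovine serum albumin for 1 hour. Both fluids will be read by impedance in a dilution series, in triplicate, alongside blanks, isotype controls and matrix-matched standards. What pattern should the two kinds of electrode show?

An antibody arriving at the activated monolayer attaches through whichever accessible amine reacts first. It then sits hydrated while ethanolamine caps the remaining esters and albumin fills the gaps. Some molecules will end up facing the gold or crowded by neighbours, but these mild treatments normally leave many folded and accessible. Erasing the response would require nearly all sites to be lost. Partial loss reduces sensitivity equally for both fluids and their standards.

A MUC1 or CD55 molecule then diffuses to the surface, binds and remains through rinsing, hindering charge transfer. At high concentrations it may find most sites occupied, so both fluids could give similar plateau signals. The dilution series addresses this, provided it extends into the responsive range.

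The anti-MUC1 electrodes should therefore show a larger impedance change, typically a greater rise in charge-transfer resistance with a redox probe, for the MUC1-rich fluid. Its curve should be displaced about tenfold along the dilution axis, although raw signals need not differ tenfold. The anti-CD55 curves should overlap, with blanks and isotype controls near baseline. Calibration should return ratios of about 10:1 for MUC1 and 1:1 for CD55.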